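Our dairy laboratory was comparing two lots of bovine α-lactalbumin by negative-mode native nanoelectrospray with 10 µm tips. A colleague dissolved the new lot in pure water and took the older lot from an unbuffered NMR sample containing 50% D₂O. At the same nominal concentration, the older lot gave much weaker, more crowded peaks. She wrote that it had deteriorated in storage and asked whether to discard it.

Electrospray peaks form as droplets dry, and sodium left on a protein distributes its ions among several masses. In negative mode, D₂O apparently intensifies this process enough to bury a protein's signal. Moderate acidity, as in α-lactalbumin, is no assurance of safety, although extremely acidic proteins, RNA and neutral polysaccharides seem resistant. Her comparison therefore confuses age with solvent.

She should first rerun both lots in H₂O, matching concentrations and tips. If they agree, her evidence for deterioration disappears.

Because this effect has been characterized in few proteins, she should also test the new lot at 0, 10, 25, 50 and 90% D₂O in replicate, reversing polarity on each tip without retuning. The fold loss is the main peak's signal-to-noise without D₂O divided by that with it. Disproportionate negative-mode losses and additional sodium peaks, roughly 21/z to 22/z apart, would support a solvent effect.

If only the NMR sample survives, 1 µm tips, ammonium acetate or in-source activation may restore some intensity, but the new lot must receive the same solvent and treatment.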